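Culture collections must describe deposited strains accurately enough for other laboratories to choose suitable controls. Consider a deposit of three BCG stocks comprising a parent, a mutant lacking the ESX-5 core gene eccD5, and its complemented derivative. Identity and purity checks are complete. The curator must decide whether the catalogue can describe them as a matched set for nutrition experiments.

Most curators would run a chromatogram for PDIM, but stocks with this lipid can still be leaky, and surviving ESX-5 loss selects for leakiness. Instead, compare inhibition zones around ampicillin–clavulanic acid discs on triplicate lawns of all three stocks. If both derivatives are more sensitive than the parent, although complementation has restored PE_PGRS secretion, record a probable secondary permeability defect and do not list the parent as matched. The supporting evidence is limited and comes from other species, so check the dose with a known leaky BCG control.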